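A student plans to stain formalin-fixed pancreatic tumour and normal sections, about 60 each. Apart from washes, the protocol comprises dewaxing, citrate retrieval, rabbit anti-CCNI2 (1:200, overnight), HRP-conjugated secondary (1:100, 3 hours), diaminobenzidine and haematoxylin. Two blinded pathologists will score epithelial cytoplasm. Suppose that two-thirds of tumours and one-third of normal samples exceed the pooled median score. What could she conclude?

Background only cancels if both tissues contribute it equally, and this protocol has no peroxide quench. Tumours may contain more neutrophils and haemorrhage, whose peroxidase activity develops diaminobenzidine. However, fixation and heat retrieval reduce that activity, and what remains lies in recognisable blood cells. It is unlikely to shift epithelial cytoplasmic scores enough to produce this gap.

The long, concentrated secondary incubation without a protein block could also add background. Much of that would fall on collagen and necrosis, which aren't scored, and protein-rich normal acini could take up at least as much as tumour cells. Sections of both tissues without primary antibody would check both sources.

Cell type also differs, since normal pancreas is mostly acinar while most tumours are ductal in character. That leaves the measured difference intact, but she should score normal ducts separately before attributing it to malignant transformation.

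She could conclude that epithelial cytoplasmic CCNI2 immunoreactivity is higher in these tumours than in normal pancreas. About 40 of 60 versus 20 of 60 gives an odds ratio of four, with p below 0.001. Provided the antibody is specific, that supports higher CCNI2 expression, though it doesn't show that CCNI2 drives the cancer.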